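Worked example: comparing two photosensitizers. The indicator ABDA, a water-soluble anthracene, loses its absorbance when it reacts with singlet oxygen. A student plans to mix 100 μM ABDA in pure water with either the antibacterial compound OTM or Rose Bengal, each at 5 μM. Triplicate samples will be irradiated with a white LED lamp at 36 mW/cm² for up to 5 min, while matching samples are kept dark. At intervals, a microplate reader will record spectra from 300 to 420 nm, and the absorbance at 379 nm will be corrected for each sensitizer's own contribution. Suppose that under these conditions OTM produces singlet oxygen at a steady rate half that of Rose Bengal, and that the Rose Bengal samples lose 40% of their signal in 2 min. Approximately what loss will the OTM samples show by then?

We first need to know how ABDA loss depends on singlet oxygen production. In water, singlet oxygen lasts only about 4 microseconds, and 100 μM ABDA intercepts roughly a few percent before the solvent deactivates the rest. Steady production therefore gives a nearly steady singlet oxygen concentration, and ABDA decays approximately exponentially, with a rate constant proportional to that production.

Rose Bengal leaves 60% of the signal after 2 minutes, so its rate constant is −ln(0.60)/2, or about 0.255 per minute. Halving that gives us 0.128 per minute for OTM. We need no correction for how well each dye absorbs the lamp's light, because the stated production rates already include it.

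Could the lamp bleach ABDA directly and flatter OTM? The dark samples would not reveal that. However, ABDA absorbs mainly below about 410 nm, where an ordinary white LED emits very little. Even if direct bleaching removed 2% in 2 minutes, it would also be part of Rose Bengal's 40%, and our prediction would rise by less than one percentage point. To push OTM to 30%, the lamp alone would have to bleach about 18%, which is implausible here. An illuminated ABDA-only well would confirm this.

We might also ask whether oxygen runs short and compresses the difference. Air-saturated water holds roughly 250 μM, and the faster reaction uses only about 40 μM. Singlet oxygen quenched by water returns to the pool, so the supply is ample over this interval.

The fraction remaining with OTM is therefore the square root of 0.60, about 0.775. We should expect a loss of about 22–23% at 2 minutes, slightly more than the 20% we would get by simply halving Rose Bengal's loss.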